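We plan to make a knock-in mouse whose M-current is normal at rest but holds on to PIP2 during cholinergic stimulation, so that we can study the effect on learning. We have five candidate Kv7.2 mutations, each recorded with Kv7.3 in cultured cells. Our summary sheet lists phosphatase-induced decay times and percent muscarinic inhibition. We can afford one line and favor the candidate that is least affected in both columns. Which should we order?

Hold the order until you know each candidate's resting current. Your favorite could need more PIP2 than wild type and give you a mouse with too little M-current, confounding the learning experiments. Slow lipid exchange could flatter it in both columns at once.

1. Keeping DNA amounts and subunit ratios equal, express the candidates and wild type with and without PIP5K, which increases membrane PIP2.
2. Obtain unnormalized current densities at +40 mV and check surface expression.
3. For each construct, divide the PIP5K mean by the basal mean, and bootstrap its difference from wild type.
4. Reject candidates with depressed basal current. A large boost that restores wild-type levels points to a raised PIP2 requirement, while incomplete restoration leaves other defects possible.
5. Prefer a candidate with healthy basal current and a small boost. Only then use slow decay as supporting kinetic information.

The warning comes from very few mutations, and those at direct PIP2 contacts may behave as you expect. Before paying for animals, check the finalist's diC8-PIP2 concentration-response curve in inside-out patches.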